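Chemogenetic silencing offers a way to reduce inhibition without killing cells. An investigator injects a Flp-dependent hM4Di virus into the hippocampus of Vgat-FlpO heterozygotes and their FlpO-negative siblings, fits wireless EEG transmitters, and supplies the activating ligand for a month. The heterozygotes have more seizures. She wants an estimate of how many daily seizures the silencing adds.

Write the mean daily rate as s + g + d + e. Here s is the rate in operated noncarriers, g is the extra rate in operated carriers, d is drift over time, and e is the treatment effect.

With shared drift, the siblings supply s + d. Subtracting their rate leaves g + e, however many mice are used.

We cannot assume that g is zero. Injected, implanted Vgat-FlpO heterozygotes can seize without further manipulation, perhaps half of them in a susceptible colony. The evidence is sparse and the insertion's role unproven, so this background must be measured locally.

To remove g, randomize identically operated, hM4Di-expressing carriers to ligand or vehicle. After two weeks of healing, record at least a week of video-EEG before dosing, which measures s + g. Continue throughout the month. The change from baseline is d + e with ligand and d with vehicle. For each week, therefore,

e = mean change with ligand − mean change with vehicle.

Give reporter-only carriers the ligand to check its own effects. If baselines contain seizures, a positive e shows at most that silencing aggravated epilepsy.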